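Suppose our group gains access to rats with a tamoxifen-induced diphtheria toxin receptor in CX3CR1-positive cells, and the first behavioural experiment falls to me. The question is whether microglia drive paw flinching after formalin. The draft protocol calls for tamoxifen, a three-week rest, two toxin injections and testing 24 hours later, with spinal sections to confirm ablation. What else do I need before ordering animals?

Above all, I need to know what else is missing on the test day. In mice with this system, toxin can remove dorsal root ganglion macrophages despite the three-week rest. For rats that is a risk to check, and spinal sections alone would never reveal it.

Mouse ganglion counts can rebound by the third day after the final injection, while spinal microglia remain largely absent. I will borrow day 3 as a first guess, knowing that rats may differ and that the timing comes from histology, with no established behavioural benefit.

My order must cover a pilot with toxin-only controls, sampled on days 1, 2 and 3, and later if necessary. I will count Iba1-positive cells in dorsal horn and lumbar ganglia, and paw skin macrophages with a marker validated in rats. The formalin animals need those counts too, because a drop confined to late flinching would not single out microglia.

If only microglia fall, the draft stands. If peripheral counts dip, I will test after they recover while microglia are still low, or, failing that, describe the result as a combined depletion.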